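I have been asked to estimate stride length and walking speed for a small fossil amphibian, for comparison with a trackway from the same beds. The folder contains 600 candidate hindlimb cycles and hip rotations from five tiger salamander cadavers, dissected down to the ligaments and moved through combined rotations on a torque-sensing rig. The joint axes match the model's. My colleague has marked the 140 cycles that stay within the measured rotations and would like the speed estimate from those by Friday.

My estimate will depend mostly on that filter. If it removed the cycles with the most hip extension, it probably removed the longest strides too. Yet a living salamander can walk with its hip roughly 20° beyond the range of a few cadavers, and cadavers can disagree by twice that. Careful rig work doesn't prevent this. Individuals differ, operators stop early to protect tissue, and mounts may immobilise bones that normally move.

So I'll restore all 600 cycles and work through them.

1. I'll list every cadaver's endpoints, with the other two rotations at each. Total excursion would conceal a range shifted toward extension.

2. I'll look at sample coverage and stopping torque wherever cycles failed. If usable joints remain, I'll ask for higher torques and drop trials that loosen or tear them.

3. For each disputed rotation matrix A, I'll find the sampled matrix B that minimises arccos((trace(AᵀB) − 1)/2). That gives the excess without Euler-angle distortion.

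4. For scale, I'll score each cadaver against the other four. A sixth animal would beat their maximum one time in six even without bias. This won't tell me whether all five were pushed too gently.

5. Most importantly, I'll look for biplanar X-ray recordings of salamanders walking, and test those whole-stride poses on the fossil. Walking may occupy a narrow, off-centre region and combine rotations differently.

6. I'll calculate stride length and speed under both measured and widened limits, trying several margins informed by the specimen spread.

Cycles that drive bone through bone, disarticulate the hip or lie far beyond plausible variation still go. The 20° figure rests on very little evidence and its cause is unsettled, so I can't adopt it as a new cutoff.

On Friday I'll send both estimates, explaining that the modestly exceeding cycles remain possible, although nothing here shows that the animal used them.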